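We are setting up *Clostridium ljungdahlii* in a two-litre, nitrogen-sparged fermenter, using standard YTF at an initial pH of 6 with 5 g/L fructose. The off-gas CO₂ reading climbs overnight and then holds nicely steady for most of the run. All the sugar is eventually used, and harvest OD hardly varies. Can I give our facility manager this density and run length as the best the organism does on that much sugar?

That steady CO₂ reading is a reason to wait. At constant gas flow, a culture growing freely should give a rising signal that collapses when sugar runs out. Standard YTF supplies too little iron for this organism, so cells go on fermenting with little further growth. They still use all the fructose and give repeatable harvests, and the slowdown is easily mistaken for a pH effect.

First, assay a sample from the level stretch to confirm that fructose remains. Then run matched cultures from the same seed, giving one 20 µM iron(II). For two litres of medium, that is 11.2 mg iron(II) sulfate heptahydrate. Follow CO₂, fructose and OD in both. Extra yeast extract and tryptone are a poor substitute, as they tend only to delay the plateau.

Expect iron to cut the run roughly in half and give a substantially denser harvest. That estimate has little replication behind it, so send your manager your own measurements once the signal climbs right up to sugar exhaustion. Should the plateau persist, titrate iron and try other nutrients before examining acidity and product inhibition.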